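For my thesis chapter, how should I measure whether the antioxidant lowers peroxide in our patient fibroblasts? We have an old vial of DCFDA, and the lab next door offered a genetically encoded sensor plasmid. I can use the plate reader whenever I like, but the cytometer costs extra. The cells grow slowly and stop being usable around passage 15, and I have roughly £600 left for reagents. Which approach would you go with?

I'd use Amplex Red on the plate reader. It measures released hydrogen peroxide and should fit your budget. DCFDA isn't peroxide-specific and oxidises in storage, while transfecting and selecting slow fibroblasts costs passages.

Seed about 15,000 passage-matched patient and control cells per well. Treat, wash out the antioxidant, which can interfere with detection, and add 50 µM Amplex Red with 0.1 U/ml HRP in HBSS. Read for an hour at 37°C, around 540/590 nm, and normalise slopes to cell number.

Include peroxide standards, cell-free blanks, catalase and a menadione positive control. Pilot first, then run three independent experiments.

If release is undetectable or you need intracellular measurements, use the sensor, ideally HyPer7, delivered by electroporation or lentivirus and imaged ratiometrically. Freeze early-passage vials before starting.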